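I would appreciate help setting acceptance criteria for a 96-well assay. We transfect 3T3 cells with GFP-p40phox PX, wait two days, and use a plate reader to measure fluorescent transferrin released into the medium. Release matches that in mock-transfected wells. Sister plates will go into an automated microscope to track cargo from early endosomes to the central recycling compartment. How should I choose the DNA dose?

Most people would take the lowest dose that gives visible puncta and normal release. Both criteria can be met after the central compartment has gone. Expressed PX sequesters PI3P and can mimic a Vps34 inhibitor, scattering Rab11a while transferrin apparently returns directly from early endosomes. Dimmer cells can also lose central cargo accumulation.

Base acceptance on location instead. At each dose, load transferrin for 45 minutes, stain Rab11a and γ-tubulin, and take confocal stacks. Include untransfected, GFP-only and non-binding PX R57Q wells.

Measure background-corrected Rab11a in a 90-degree sector facing the centrosome and extending half a nuclear diameter, then divide by the cell total. Expect about half in controls. Score subnuclear signal separately so that hidden clusters count. Plot these fractions, and the fraction of transferrin overlapping Rab11a, against each cell's GFP intensity.

Accept only an expression range that matches the controls. Very weak or brief expression is untested and may or may not qualify. If none does, use probe-free cells fixed at successive times and stained for EEA1.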